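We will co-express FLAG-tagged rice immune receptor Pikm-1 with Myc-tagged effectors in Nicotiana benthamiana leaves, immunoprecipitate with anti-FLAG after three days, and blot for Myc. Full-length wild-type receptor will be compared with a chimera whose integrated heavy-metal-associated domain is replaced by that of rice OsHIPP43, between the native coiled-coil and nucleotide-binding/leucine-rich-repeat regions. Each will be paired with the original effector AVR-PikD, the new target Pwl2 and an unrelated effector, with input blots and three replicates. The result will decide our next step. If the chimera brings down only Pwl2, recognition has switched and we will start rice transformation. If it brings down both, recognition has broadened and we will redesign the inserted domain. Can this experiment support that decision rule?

Let's start with what the blot can tell us. The inputs will show whether a missing band just reflects poor expression, the unrelated effector tests general stickiness, and wild-type Pikm-1 with AVR-PikD shows that the pull-down works. Could cell death selectively destroy the samples where binding occurs? Pikm-1 needs its partner Pikm-2 to signal, and that isn't being supplied, so I'd expect the tissue to survive. As a test of association, this looks reasonable.

But that also means nothing here measures recognition, which is what both branches of the rule claim. For the wild type, we already know that binding AVR-PikD goes with an immune response. Can we carry that link over to the chimera? I don't think so, because the swapped domain can affect how the receptor is held off and switched on, as well as what it binds.

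Suppose it brings down both effectors. AVR-PikD naturally binds heavy-metal-associated domains, so with both proteins overexpressed, it might associate well enough to give a band without triggering anything. The unrelated effector wouldn't reveal that, and we would redesign a receptor that had already switched. Now suppose it brings down only Pwl2. The chimera could still be unable to signal, or could fire constantly once Pikm-2 is present, and we would spend months putting it into rice. Replicates would only reproduce either mistake.

So the pull-down alone can't support the rule. I'd base the decision on a cell-death assay in the same leaf system, co-expressing each receptor with Pikm-2 and each effector, and including a no-effector condition to expose autoactivity. Start rice transformation if the chimera responds only to Pwl2, and redesign if it responds to both. If it is silent or autoactive, the receptor pair needs fixing first.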